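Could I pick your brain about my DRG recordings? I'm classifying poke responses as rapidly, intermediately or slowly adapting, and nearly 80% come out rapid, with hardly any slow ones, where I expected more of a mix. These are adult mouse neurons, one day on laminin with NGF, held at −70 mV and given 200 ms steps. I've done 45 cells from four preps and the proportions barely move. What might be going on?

Your culture and voltage are standard, and rapid responses are usually the largest class, but 80% is on the high side. Such consistent proportions make me suspect cell selection first.

1. You may be favouring large neurons, which are easier to patch and poke and mostly give rapid PIEZO2 currents. Slower responses are more common in small and medium nociceptors, so plot class against diameter or capacitance, then deliberately sample cells below 25 µm.

2. You may be stopping too near threshold. Slower components often need deeper indentation, so continue in 0.5 to 1 µm increments, about 10 seconds apart, and classify at a consistent depth beyond threshold.

3. Your fits may be hiding mixed currents. The usual cutoffs are below 10 ms for rapid and above 30 ms for slow, but a single exponential can miss a slow tail. Try two components and measure the fraction remaining at the end of the step.

4. The probe may be slipping, which makes sustained currents look transient. Watch a few pokes and check that the cell stays put.

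Check size and refit your existing traces before changing the culture. If small neurons still come out rapid with deep, stable pokes, record labelled nociceptors, such as TRPV1-lineage cells. If you mainly sampled large neurons, nothing is wrong, and you can report the proportions by size.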